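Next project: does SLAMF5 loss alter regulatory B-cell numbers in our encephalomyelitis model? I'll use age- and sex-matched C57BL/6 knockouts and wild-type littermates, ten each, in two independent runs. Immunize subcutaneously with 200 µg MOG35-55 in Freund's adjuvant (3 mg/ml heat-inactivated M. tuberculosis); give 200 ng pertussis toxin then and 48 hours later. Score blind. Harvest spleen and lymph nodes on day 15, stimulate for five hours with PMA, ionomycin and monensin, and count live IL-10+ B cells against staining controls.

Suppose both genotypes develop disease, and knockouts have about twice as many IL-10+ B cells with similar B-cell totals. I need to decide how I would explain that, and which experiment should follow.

Your stimulation method was established on mouse lymphoid cells like these, and relies on intact signalling downstream of surface receptors. PMA and ionomycin bypass those receptors, so SLAMF5 loss is unlikely to distort the assay twofold. Omitting LPS may lower the yield in both genotypes. You are counting cells capable of making IL-10, which does not itself demonstrate suppression.

The adjuvant could drive the increase without any autoimmunity. However, both genotypes receive it, so a twofold difference would still be a genotype effect. It would only undermine a claim that the effect requires encephalomyelitis, which naive and MOG-free immunized groups can address.

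The more important uncertainty is where SLAMF5 acts, since T cells and myeloid cells also lose it and could readily change the signals B cells receive.

I would conclude that SLAMF5 restrains the IL-10-competent B-cell pool in this model, through survival, expansion or differentiation, since similar totals exclude general B-cell expansion. Next, immunize mixed marrow chimeras containing equal amounts of congenically marked knockout and wild-type marrow, alongside wild-type/wild-type controls. A higher IL-10-positive fraction among knockout B cells within the same mouse would indicate an intrinsic effect, while equal fractions would point to their environment. If it is intrinsic, use B-cell-specific deletion to test whether disease changes.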